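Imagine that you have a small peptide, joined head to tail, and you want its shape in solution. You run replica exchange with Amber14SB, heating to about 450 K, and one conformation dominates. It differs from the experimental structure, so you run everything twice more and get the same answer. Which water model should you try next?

Leave the water alone for now. Escaping a ring conformation can require neighboring ψ angles to flip together, and all your repeats faced that same barrier. Plot the angles that disagree with experiment and look for return trips. Then raise the top temperature, changing nothing else. If your cluster shrinks at 300 K, suspect trapping. Try simulated tempering and, separately, Amber96 ψ parameters. Blame the model only when dominance survives reversible crossings. For prediction, cluster equal samples from different protocols together, because their mistakes tend to differ while the native shape recurs.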